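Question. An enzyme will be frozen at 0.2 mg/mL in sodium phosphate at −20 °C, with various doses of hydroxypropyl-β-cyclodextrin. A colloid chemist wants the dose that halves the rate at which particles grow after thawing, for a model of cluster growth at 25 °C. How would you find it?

Model answer. Light scattering is the usual choice, though it reports only one stage of damage. Partial readouts flatter when taken for a whole outcome: bacteria that clear milk agar can pass as self-sufficient while lacking a second enzyme needed to live on milk protein. Likewise, a flat scattering trace can hide almost complete precipitation, so claims of rescue need a sedimented fraction.

Here, however, particle growth is itself the outcome. Most of the enzyme may well precipitate without invalidating the answer. Record scattering after thawing, across doses starting well below 1 mM. Divide each initial rate by the additive-free rate, fit v/v₀ = 1/[1 + (L/L₅₀)^h], with dose L and steepness h, and report L₅₀.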